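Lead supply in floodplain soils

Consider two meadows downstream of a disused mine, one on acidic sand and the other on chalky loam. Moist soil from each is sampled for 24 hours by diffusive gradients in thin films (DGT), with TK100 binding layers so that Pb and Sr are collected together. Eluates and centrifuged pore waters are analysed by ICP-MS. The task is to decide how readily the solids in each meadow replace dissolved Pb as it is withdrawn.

A DGT measurement reflects natural resupply only if the sampler removes metal without otherwise changing the soil. TK100 releases protons as it binds cations, and these can free sorbed Pb. Its results can be roughly three to ten times those from Chelex resin. Expect the greater excess in the weakly buffered sand, although chalk does not guarantee protection.

Both meadows should therefore be measured with Chelex, under the same conditions as TK100. For each resin, find the bound mass, M = ce(Vlayer + Veluate)/fe, from the eluate concentration, the binding layer and eluate volumes, and the appropriate recovery. Then cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D the diffusion coefficient, A window area and t time. Dividing by the pore water concentration gives R.

Interpret the Chelex R, for which about 0.2 means limited resupply. An unpaired TK100 value is only an upper bound, and no fixed factor corrects it. Acidification is the likely but unconfirmed explanation, which you can test by comparing pH at the sampler face and in bulk soil.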